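A fluorescent marker sits beside a bacterial gene, and should brighten when that gene is duplicated. But a duplication can stop short of the marker. The cell then has extra copies, and you score it as having one.

Or take a mycobacterial gene that you can delete only after supplying a spare. You call it essential, yet cells lacking both copies may grow almost normally. Possibly the spare just helps mutants through the selection procedure. Both tests set a second hurdle, and miss whatever clears only the first.

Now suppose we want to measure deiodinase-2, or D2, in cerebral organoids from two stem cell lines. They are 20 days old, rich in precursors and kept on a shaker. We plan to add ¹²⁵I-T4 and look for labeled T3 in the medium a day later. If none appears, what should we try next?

Making T3 is our first hurdle. Reaching the medium intact is the second, like including the marker or surviving selection. These organoids can fail it, possibly because precursors retain T3, though deiodinase-3 could also destroy it. You would write off a working enzyme.

So measure D2 in sonicates next. Breaking the cells removes the need for export but leaves deiodinase-3, so add 10 nM unlabeled T3 to compete for it. Start with 50–100 µg protein, 20 mM dithiothreitol and 1–2 nM T4 plus tracer. Incubate for one to three hours at 37°C alongside tissue-free blanks, then extract the whole reaction with cold methanol for chromatography.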